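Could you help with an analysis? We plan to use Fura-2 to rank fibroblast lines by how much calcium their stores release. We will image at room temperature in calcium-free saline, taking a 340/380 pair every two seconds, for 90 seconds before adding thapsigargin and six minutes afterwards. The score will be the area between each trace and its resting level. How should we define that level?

Your score depends on a reference staying valid throughout a long measurement. Whenever a reference shifts unnoticed, its movement gets credited to the thing being measured. Bat ecologists meet this when they take skin temperature before evening flight to represent a warm animal: at cool sites that reading can itself be cold, and torpor goes uncounted.

You are relying on the 380 signal to track the fading of the 340 signal. If 340 fades faster, the resting ratio sinks and you lose area. If 380 fades faster, you gain area without any calcium release. Six minutes of accumulated error could reorder your lines.

The ratio does not reliably cancel fading, so let the resting level follow a curve. Average the background-subtracted ratio over the cell-covered field, and fit D(t) = a·exp(−bt) to the first 90 seconds only, allowing either sign of b. Leave out the final frames, where calcium may still be raised. Extrapolate, multiply each cell's ratio by D(0)/D(t), and only then subtract its pre-stimulus mean and integrate. Check that vehicle-treated dishes stay flat after correction, and that the ranking survives varying b within its uncertainty.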